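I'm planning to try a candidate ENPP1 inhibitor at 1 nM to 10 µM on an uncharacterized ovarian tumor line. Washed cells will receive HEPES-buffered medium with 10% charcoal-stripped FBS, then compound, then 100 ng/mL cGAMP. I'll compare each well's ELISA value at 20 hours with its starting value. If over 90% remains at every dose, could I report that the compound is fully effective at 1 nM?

That claim assumes there is something to inhibit, and neither possible source has been measured: one is an unfamiliar cell line, and the other is a processed supplement. A preparation treated to remove one class of substances may also lose functions that nobody meant to touch. When a protection assay relies on such a function, an idle compound looks just as good as a potent one.

With ordinary FBS, you could count on soluble ENPP1 to attack cGAMP whatever the cells did. Carry that confidence over to your medium and you could greatly overstate potency, or advance a compound that does nothing.

Charcoal-stripped FBS can lack that activity, even though most of its protein remains. Why is unknown, and it hasn't been established for every product. Still, you should expect most cGAMP to survive overnight without any inhibitor unless your cells express active ENPP1. Your proposed result would therefore say nothing yet about the compound.

Add vehicle-only wells of three kinds: medium alone, your ovarian line, and cells known to express ENPP1. Medium alone should retain nearly everything, and the positive cells should show clear loss. With a 2 ng/mL curve midpoint, dilute 1:50, and also run less diluted samples from wells with cells. If your line leaves cGAMP intact with vehicle, move the titration to the positive cells, adding compound 30 minutes before cGAMP.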